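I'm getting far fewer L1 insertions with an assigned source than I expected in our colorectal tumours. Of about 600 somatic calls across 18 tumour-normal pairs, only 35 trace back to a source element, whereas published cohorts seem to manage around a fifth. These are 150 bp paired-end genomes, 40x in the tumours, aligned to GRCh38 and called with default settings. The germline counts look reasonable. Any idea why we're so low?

Most likely your pipeline is missing transductions or failing to assign them. Short reads can only trace an insertion that carries unique sequence from downstream of its source, and the published fifth generally includes orphan transductions, which contain no L1 at all. Many callers miss those by default, and normal germline counts don't test for this.

Check your output for orphans first. If there are none, run a transduction-aware caller such as xTea on two or three high-burden pairs. A quick independent test is to look in IGV just downstream of the TTC28 source at 22q12.1, which is often active in colorectal cancer. Tumour-specific clusters of reads with mates on other chromosomes, absent from your calls, point to missed events. They may appear as translocations in your structural variant calls.

If transductions are detected but unassigned, suspect the source list. Confirm that it uses GRCh38 coordinates, then add published non-reference sources and each patient's potentially full-length germline L1s, searching about 10 kb downstream.

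Otherwise, check whether false calls are inflating the 600. Inspect about 30 unassigned ones for poly(A) tails, target-site duplications and absence from the normal, and filter against all 18 normals.

Do also split the rate by tumour, since one or two can dominate and sources differ in how often they transduce. If the calls hold up, 6% may be real, and long reads on your busiest tumour would settle it.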